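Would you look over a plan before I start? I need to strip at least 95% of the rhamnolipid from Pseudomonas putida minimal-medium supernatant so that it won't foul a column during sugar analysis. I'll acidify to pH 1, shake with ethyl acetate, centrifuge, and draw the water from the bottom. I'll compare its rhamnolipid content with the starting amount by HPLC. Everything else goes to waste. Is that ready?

You're keeping one part of a separated mixture, which misleads people when they assume that whatever left one part must have arrived in another. Material stranded along the way then makes their yield fall short.

At pH 1 you should indeed expect a thick layer between the liquids, probably protein holding rhamnolipid. Someone harvesting the product would lose much of it there, and would need to work near pH 3 and measure recovery in the solvent.

Your question, though, concerns only what remains in the water, and you measure that directly. Rhamnolipid in the middle layer is just as removed as rhamnolipid in the solvent. Removal at pH 1 is normally above 98%, which meets your requirement, so run it as written.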